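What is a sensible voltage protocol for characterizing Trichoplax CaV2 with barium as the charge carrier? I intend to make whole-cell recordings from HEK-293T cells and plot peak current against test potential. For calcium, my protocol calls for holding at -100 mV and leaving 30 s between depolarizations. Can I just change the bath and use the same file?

The file needs one more segment. Although this channel's Ca2+ currents are stable on that schedule, its Ba2+ peaks get smaller from one depolarization to the next. Voltages tested late are therefore underrepresented in the curve. Extending the rest to 60 s doesn't cure this.

Keep your holding potential and interval, and insert 50 ms at -200 mV immediately before each test step, starting with the first. This stops the decay in 20 mM Ba2+ with a Mg2+-free bath, 0.5 mM internal EDTA, and rat CaVβ1b and CaVα2δ1, so use those conditions. The resulting current is steady, though lower than the opening Ba2+ response to a plain step. Give any Ca2+ comparison the same prepulse, and mention it when reporting a ratio.

Why should barium do this? The mechanism is unknown. Very slow recovery from inactivation remains possible, since the failure of a one-minute rest doesn't rule it out. Your choice of protocol doesn't depend on the explanation, however, so add the segment and record your curve.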